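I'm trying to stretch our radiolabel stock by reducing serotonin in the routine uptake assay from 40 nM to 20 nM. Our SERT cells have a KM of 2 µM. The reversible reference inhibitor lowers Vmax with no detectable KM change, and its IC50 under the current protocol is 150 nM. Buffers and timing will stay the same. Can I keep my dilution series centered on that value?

Yes, keep the series. Inhibitors with this kinetic pattern can change potency when serotonin rises enough to push many transporters into an inward-facing state that the compound prefers. That requires substrate approaching or exceeding KM.

Your concentrations are only one and two percent of KM. Nearly all the transporter is resting in either case, so the change cannot appreciably redistribute its conformations. Expect an IC50 close to 150 nM, within ordinary assay variation. Run the usual vehicle and nonspecific uptake controls, confirm that the counts remain comfortably above background, and proceed.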